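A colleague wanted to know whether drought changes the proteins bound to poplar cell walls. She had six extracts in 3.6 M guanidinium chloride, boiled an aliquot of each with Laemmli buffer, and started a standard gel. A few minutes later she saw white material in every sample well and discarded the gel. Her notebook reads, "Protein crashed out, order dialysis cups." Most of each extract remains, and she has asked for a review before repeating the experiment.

The gel was abandoned too soon. Guanidinium forms an insoluble salt with dodecyl sulfate, so white wells are expected and do not show that the protein has been lost. Enough can still reach the gel to stain with Coomassie, probably because it migrates in early.

For the repeat, she should add 10 µL of water to 50 µL of each extract, putting all six at 3 M. She should then add 15 µL of 5× Laemmli buffer, boil, and load matched protein amounts at once. The crucial change comes after starting at 80 V. When the white material has appeared and the dye has also moved into the stacking gel, she should switch off, pipette the wells clear, and exchange the running buffer. This removes the blockage and surplus salt, whereas rinsing earlier could remove the sample. The rest of the run is routine.

This handling has had little testing across sample types. A familiar protein mixture, run with and without guanidinium at opposite ends of the gel, will expose losses or altered mobility. Cleanup can wait unless the lanes remain poor.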